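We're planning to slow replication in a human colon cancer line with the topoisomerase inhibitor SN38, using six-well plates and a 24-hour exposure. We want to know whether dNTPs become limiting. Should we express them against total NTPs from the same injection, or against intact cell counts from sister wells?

An internal yardstick works only if the treatment leaves it alone. If it lengthens, everything else looks smaller, even a precursor that is piling up because its use has been blocked.

SN38 can raise major NTPs per cell two- to threefold, so your ratios might announce a shortage where none exists. Dead cells counted as biomass could mislead you similarly.

Because this drug stalls replication downstream of ribonucleotide reductase, expect unused dNTPs to accumulate, perhaps mainly dATP and dTTP. Which ones rise differs among systems and labs, so check all four.

Use the intact cell counts. Add an earlier harvest and the lowest dose that slows replication, and record DNA content, since a shift into S phase also changes average pools. Measure all four NTPs as well, but normalize to their sum only if it proves to follow intact cell number.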